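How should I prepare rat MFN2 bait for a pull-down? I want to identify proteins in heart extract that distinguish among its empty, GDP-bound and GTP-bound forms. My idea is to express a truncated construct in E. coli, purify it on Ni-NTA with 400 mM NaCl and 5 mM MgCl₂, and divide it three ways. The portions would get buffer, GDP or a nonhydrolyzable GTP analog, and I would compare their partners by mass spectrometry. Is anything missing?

Find out what the bait contains before you divide it. Truncated human MFN2 prepared your way retains bacterial GTP or GDP and is largely dimeric. The rat protein may or may not follow suit, but if it does, your three baits could be much alike and you could miss selective partners.

Denature a measured amount of your normal preparation and quantify the liberated GDP and GTP by HPLC at 254 nm against standards. Also run untreated bait on gel filtration with light scattering. You need both, as a monomer can still contain GDP.

If nucleotide turns up, start with what works for the human protein. Use magnesium-free 1 M NaCl at pH 7.5 for lysis and all Ni-NTA steps, then dialyze overnight against 800 mM NaCl. Keep magnesium out, including during tag cleavage, until gel filtration into 20 mM HEPES at pH 7.5, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT. Repeat both measurements, and set up your three conditions from a batch that proves to be empty monomer.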